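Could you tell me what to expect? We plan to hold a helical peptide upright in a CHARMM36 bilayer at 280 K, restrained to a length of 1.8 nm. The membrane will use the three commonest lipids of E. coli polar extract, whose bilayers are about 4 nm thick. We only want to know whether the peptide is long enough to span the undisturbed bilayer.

Many would worry about the helix unravelling, but your restraint fixes its length.

You are also replacing a diverse mixture with its main members, which can tighten packing, probably in part because irregular shapes are lost. Cold E. coli models can become too ordered and thick this way. Results vary among labs, so anyone needing precise thickness should check against the full composition, preserving saturation even if one lipid gets two kinked chains, and trying 18:1 Δ9 for Δ11.

To change your answer, however, the error would have to be about 2 nm. Even partial gelling adds only tenths of a nanometre. Use your three lipids as planned, and expect the peptide to fall well short.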